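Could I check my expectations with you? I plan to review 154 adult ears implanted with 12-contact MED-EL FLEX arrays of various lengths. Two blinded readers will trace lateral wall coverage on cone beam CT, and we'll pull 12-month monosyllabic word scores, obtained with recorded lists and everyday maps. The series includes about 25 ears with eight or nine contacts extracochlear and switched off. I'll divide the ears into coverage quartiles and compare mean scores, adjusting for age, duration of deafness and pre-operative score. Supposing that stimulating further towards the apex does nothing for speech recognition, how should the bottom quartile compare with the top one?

Let's start with who lands in the bottom quartile. We have about 38 places, and the 25 partial insertions will almost certainly fill most of them. Switching off their extracochlear contacts avoids unwanted stimulation, but it also leaves the whole speech spectrum squeezed into three or four channels.

Is that enough to matter? Losing one or two of twelve contacts usually costs little, but monosyllables offer little context, and at three or four channels we are on the steep part of the performance curve. If we assume, roughly, a penalty of 20 to 30 percentage points in two thirds of the quartile, its mean falls by 13 to 20 points. Adjusting for age, duration of deafness and pre-operative score won't remove that. Adding channel count as a covariate is also a weak fix, since it is so closely tied to low coverage.

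So we should expect the bottom quartile to score clearly worse than the top, even if apical stimulation does nothing. To test coverage, we should restrict the main analysis to full insertions with all or nearly all contacts active, redraw the quartiles and report the partial insertions separately. Only then would we expect similar means under your supposition.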